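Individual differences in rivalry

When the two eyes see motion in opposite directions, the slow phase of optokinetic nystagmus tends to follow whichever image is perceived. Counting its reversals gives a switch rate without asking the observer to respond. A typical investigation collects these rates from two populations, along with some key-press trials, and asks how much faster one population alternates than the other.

The observed difference is likely to be an underestimate. A detector that finds a fraction h of real switches and adds f false ones per minute turns a true rate T into M = hT + f. Observers below f/(1 − h) are overcounted, and those above it are undercounted. Correlation ignores both scale and offset, so a value of 0.9 offers no protection.

To recover the scale, plot detected against reported rates for slow and fast observers in each population. Take h from the slope and f from the intercept. Confirm both using replayed physical reversals, because noisy reports also reduce the slope. Then compute T = (M − f)/h, pooling coefficients only where the populations agree. Unequal errors can even enlarge a difference. Present both sets of rates, with intervals obtained by resampling observers through the entire procedure.

Compression need not mean that smoothing has erased brief percepts. Inspect the spacing of missed switches before altering the filter.

This account interprets the behavior of a single detector. Test the correction on fresh observers, and allow that passive viewing may change its coefficients.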